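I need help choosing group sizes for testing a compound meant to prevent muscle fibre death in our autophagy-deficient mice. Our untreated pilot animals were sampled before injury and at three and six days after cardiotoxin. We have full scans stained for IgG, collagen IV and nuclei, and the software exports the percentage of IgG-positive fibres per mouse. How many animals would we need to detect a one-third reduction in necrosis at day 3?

Rescore the pilot before calculating anything. In mice like yours, IgG can enter fibres across most of the muscle without evidently killing them. Your export could greatly exaggerate the death available to prevent, leaving the experiment underpowered. Adding dystrophin won't settle it, because apparent survivors internalise that too.

First, hide the animal identities and split the positives. Those matching your uninjured fibres in size and shape, with nuclei at the edge and no inflammatory cells around them, go in a leaky column. Those surrounded or invaded by cells, usually small or distorted, go in a necrotic column. Keep uncertain and regenerating fibres apart.

Second, examine the equivalent area in your six-day animals, as this behaviour is known from just one line. Large, IgG-free fibres with peripheral nuclei favour survival. Small fibres with central nuclei suggest you have excluded real deaths. Fading IgG alone fits either outcome.

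Finally, calculate 100 × necrotic fibres / total fibres for each mouse, and take the mean m and standard deviation s. For 80% power at two-sided 5% significance, allow roughly 16s²/(m/3)² mice per group.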